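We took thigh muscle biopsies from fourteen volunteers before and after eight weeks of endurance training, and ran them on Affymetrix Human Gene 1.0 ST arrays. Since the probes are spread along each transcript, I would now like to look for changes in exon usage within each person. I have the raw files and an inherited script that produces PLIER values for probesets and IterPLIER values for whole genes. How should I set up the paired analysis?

Pairing removes differences between people, but it cannot repair two estimates that respond unequally to expression. IterPLIER tends to report bigger changes than PLIER. Exons of genes induced by training would seem to drop out, and exons of repressed genes would seem to be gained, consistently enough to pass a paired test.

1. Replace both summaries with RMA, processing all the arrays together, once by probeset and once by gene. Leave the log2 output untransformed.
2. Keep uniquely hybridizing probesets detected at either visit, meaning DABG p < 0.05 in at least half the samples. Require half or more of the gene's probesets to be detected at each visit.
3. For each volunteer, calculate SI = (exon − gene) after training minus (exon − gene) before. Test whether its mean is zero.
4. Correlate mean SI with gene log2 fold change, expecting almost no relationship.

This bias is known from exon arrays, and its size on your chip is uncertain, so do not omit step 4. Your array also has few probes per exon, which makes RT-PCR confirmation especially valuable.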